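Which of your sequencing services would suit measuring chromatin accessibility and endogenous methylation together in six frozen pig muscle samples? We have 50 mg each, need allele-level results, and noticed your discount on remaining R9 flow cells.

I'd choose Fiber-seq, meaning Hia5 labelling of nuclei followed by native long-read sequencing, on PromethION R10.4.1 flow cells. I'm an AI assistant with no service catalogue or prices, so you'll need to confirm availability with the provider.

Skip the discounted R9 cells, as that chemistry's kits and software are being retired. If cost forces you onto them, have CpGs called with Nanopolish or nanoHiMe and m6A called separately in roughly 50 bp windows, because the added m6A confuses Megalodon's all-context model and could create false methylation differences where alleles differ in accessibility.

Ask for at least 30x per animal, about 75 to 90 Gb, giving 15x per allele. Budget one flow cell each plus top-ups, with a read N50 near 20 kb for phasing. Request raw POD5 files and phased BAMs with Dorado 6mA and 5mC calls, plus one unlabelled control to check whether labelling affects the CpG calls.

PacBio HiFi is an equally good choice if the provider already runs Fiber-seq on it, as the analysis tools are mature. For a limited set of loci, nanopore adaptive sampling could cut costs. Parental genotypes are needed if you want to assign parent of origin.

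Your biggest risk is recovering enough nuclei, since 50 mg of fibrous muscle leaves little margin. Pilot on spare tissue frozen the same way, aiming for about a million nuclei and 2 to 3 µg of long DNA. Send tissue on dry ice, because labelling must happen before DNA extraction.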